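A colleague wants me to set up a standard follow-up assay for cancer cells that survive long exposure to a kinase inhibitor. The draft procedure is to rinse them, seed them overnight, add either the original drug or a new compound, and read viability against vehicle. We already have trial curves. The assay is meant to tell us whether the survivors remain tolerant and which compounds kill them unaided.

Both answers assume that rinsing restores the kinase. If it stays off, my vehicle control is itself treated, rechallenge may look misleadingly weak, and each new compound is effectively being tested in combination. There is little evidence on how widely this happens, so I should check each inhibitor and cell line.

The essential addition is a blot of the target itself, phosphorylated and total, after our real handling procedure. I will sample at dosing and readout, within a series covering days 0, 1, 3, 7 and 15. To score recovery, I subtract the on-drug phospho/total ratio from the washed ratio, then divide by the gap between untreated parental and on-drug ratios. Downstream markers could rebound through bypass pathways and fool me.

Because tolerance wears off too, I will use the earliest recovered cells, comparing them with parental, on-drug and newly rinsed cells and recording starting counts. I will retest tolerance and run each compound with and without the original inhibitor.

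If the drug proves to wash out quickly, the overnight procedure can stay. Our reports will say "without concurrent target inhibition" only when the blot supports it.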